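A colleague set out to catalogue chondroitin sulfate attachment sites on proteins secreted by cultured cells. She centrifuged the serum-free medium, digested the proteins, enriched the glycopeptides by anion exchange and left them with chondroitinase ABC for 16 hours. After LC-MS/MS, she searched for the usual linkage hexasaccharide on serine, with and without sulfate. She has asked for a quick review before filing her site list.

These spectra come from whatever the anion exchanger retained, which includes nucleic acids from the medium. They can inhibit chondroitinase ABC so much that octasaccharide remnants predominate even after 16 hours, and her search would miss those without warning. She should search again, adding one to four extra disaccharides of 379.1115 Da each while keeping the hexasaccharides. Next time, she should treat the desalted fraction with benzonase for two hours at 37 °C in buffer containing magnesium, heat-inactivate it and remove the fragments by ultrafiltration before adding the lyase.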